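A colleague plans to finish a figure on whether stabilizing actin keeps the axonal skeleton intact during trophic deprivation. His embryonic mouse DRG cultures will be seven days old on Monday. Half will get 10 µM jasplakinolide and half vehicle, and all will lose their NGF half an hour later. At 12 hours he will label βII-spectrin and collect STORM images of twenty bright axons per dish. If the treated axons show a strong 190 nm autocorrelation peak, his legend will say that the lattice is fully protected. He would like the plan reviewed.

The peak he hopes for would not justify "fully protected." This treatment does maintain periodicity in deprived mouse DRG axons, but it also leaves occasional tubulin-positive stretches with no spectrin staining. Deprivation by itself does not reduce spectrin coverage within 12 hours, so his groups will differ in a way that his readout cannot show. I recommend five changes.

First, he should stop choosing by spectrin brightness, which filters out the affected axons. He should add a βIII-tubulin stain and select on that alone. A suitable pool is unbundled distal axons thinner than 700 nm, lying between roughly 3 mm from the cell body cluster and 40 µm from the tip.

Second, he needs drug and vehicle dishes that keep their NGF. These supply the healthy baseline and show what the drug does on its own.

Third, he should quantify coverage in widefield images. After binarizing both channels, he can reduce the tubulin mask to centerlines, align it with the spectrin image, and divide the length that is positive for spectrin by the whole length. A gap counts only if tubulin runs through it unbroken and in focus.

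Fourth, the STORM analysis should remain a separate measurement. He can use 10 nm bins, autocorrelate segments of 1,900 nm, average within each axon, and take the peak near 190 nm minus the trough near 95 nm. His methods must say what became of empty segments. Simply folding them into the average would not repair the plan, because a low score could then mean either missing spectrin or poor order.

Fifth, the figure should show both quantities beside their matched vehicle controls, with and without NGF.

I would approve the revised plan. If periodicity is normal and coverage is down, the legend should read, "Order is preserved where spectrin remains detectable."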